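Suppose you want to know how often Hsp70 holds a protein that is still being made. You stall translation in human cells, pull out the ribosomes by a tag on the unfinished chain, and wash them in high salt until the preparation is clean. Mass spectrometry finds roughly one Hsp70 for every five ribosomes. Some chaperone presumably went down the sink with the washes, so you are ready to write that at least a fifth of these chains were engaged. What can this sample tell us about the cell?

Find out where that Hsp70 sits before you write "at least". Those words assume that washing only removes binding. But high salt can strip off the 40S subunit while the chain stays on the 60S, and uncovered proteins such as eL24 may then look like substrates. Your entire signal could be on the ribosome.

So first, divide each protein's iBAQ intensity by the large-subunit mean. The chain should be near one. Scarce 40S proteins, together with recovered eIF6, tell you the interface is open. Next, purify several chain lengths identically, from unfolded to folded. Real binding should generally change along that series.

Most importantly, do crosslinking mass spectrometry, and search against every ribosomal protein and co-purifying factor as well as your chain. Make sure the chain links to something, such as uL29, or its silence means little.

Flat occupancy with only ribosomal contacts is probable background. Changing occupancy with chain contacts supports engagement. Bear in mind that this mechanism is inferred from narrow evidence, and that binding in cells needs a gentler experiment to test.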